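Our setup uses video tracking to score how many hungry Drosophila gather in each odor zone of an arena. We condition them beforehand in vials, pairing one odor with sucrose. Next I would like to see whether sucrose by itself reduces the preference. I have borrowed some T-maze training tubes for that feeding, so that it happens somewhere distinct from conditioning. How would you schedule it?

Skip the borrowed tubes, because sugar eaten there leaves the memory intact. You do not need a distinct place, as housing vials work even for flies conditioned in vials.

Three hours after conditioning, tip the flies into housing-style agar vials lined with dried sucrose paper for five minutes, alongside plain-paper controls. Keep these vials unscented, since a new odor shields the memory. Rest the flies on plain agar and film their choices at six hours. The evidence is narrow, so verify that your arena detects both control memory and the drop.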